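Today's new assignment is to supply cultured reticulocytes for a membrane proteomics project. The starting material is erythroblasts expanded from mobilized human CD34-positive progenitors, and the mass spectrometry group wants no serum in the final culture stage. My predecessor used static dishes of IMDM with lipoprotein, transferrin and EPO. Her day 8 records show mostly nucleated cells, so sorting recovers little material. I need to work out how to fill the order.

My first impulse is to seed more dishes or raise the EPO, but both leave the likeliest bottleneck in place. IMDM itself can restrict terminal differentiation, and even plasma would not rescue it. With human plasma-like medium (HPLM), whose salts and nutrients resemble those in blood, I might get about twice the enucleated fraction by day 8, with more cells as well.

First, I will prepare HPLM containing 3 U/mL EPO, 500 µg/mL holo-transferrin and 10 µg/mL low-density lipoprotein. The lipoprotein replaces the usual 2% human serum, whose main contribution is cholesterol. If the proteomics group objects to it, I can use 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Either should give yields near or slightly below those with serum. Without any cholesterol source, I would be losing cells within three days.

Second, I will put those same supplements into IMDM and seed both media equally from each of at least three donors. HPLM works for CD34-derived cells, but evidence for the size of the gain is narrow, and nobody knows which ingredients cause it.

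Third, both sets get fresh medium on days 3 and 6. EPO is only necessary for the opening three days, and I will keep transferrin and the cholesterol source throughout.

Fourth, I will harvest on day 8, measure the CD235a-positive, DRAQ5-negative fraction and verify it on cytospins. Expelled nuclei, smaller than about 7 µm, stay out of the viable count.

Finally, I will multiply that count by the enucleated fraction and divide by the number seeded. The base with the higher value wins, and that value tells me how many dishes to prepare. My delivery note should mention that deformability, oxygen binding and survival in vivo are untested for cells made in HPLM.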